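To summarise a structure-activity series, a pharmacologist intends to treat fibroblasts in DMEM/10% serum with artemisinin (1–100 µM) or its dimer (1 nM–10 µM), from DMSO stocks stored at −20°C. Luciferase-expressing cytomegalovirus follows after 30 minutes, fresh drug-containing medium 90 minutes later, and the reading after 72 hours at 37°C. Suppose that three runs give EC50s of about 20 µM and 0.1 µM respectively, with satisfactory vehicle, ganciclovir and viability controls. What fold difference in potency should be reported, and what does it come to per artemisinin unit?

I picture an artemisinin molecule leaving its frozen DMSO stock, where it has had little to react with, and entering warm medium. Being small and fairly lipophilic, it reaches the cell interior within minutes. The virus arrives at half an hour, and 90 minutes later a fresh supply of drug replaces the first. Then comes the long wait, about 70 hours at 37°C among water, serum proteins and traces of iron. Its lactone can open and its peroxide can be cleaved, so some molecules will not survive to the reading.

Could that loss make the monomer merely look weaker? To erase a hundredfold gap per unit, its effective exposure would have to be about 1% of the dimer's. Averaged over this assay, that means a half-life of roughly half an hour while the dimer stays intact. Artemisinin is a fairly robust endoperoxide, sturdier than dihydroartemisinin or artesunate, and I see nothing here to destroy it that quickly. With an illustrative half-life of 12–24 hours, its average concentration would be roughly a quarter to two-fifths of nominal, a shift of only two- to fourfold. The dimer also carries the same vulnerable peroxide through the same wait, so its own losses would offset part of that.

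From the fibroblast's side, both compounds are present before infection and freshly supplied as viral gene expression begins. The viability controls tell me that it is still a healthy host at the reading, so the curves reflect antiviral activity.

I would report the dimer as about 200-fold more potent on a molar basis, from 20 µM divided by 0.1 µM. Since 0.1 µM dimer contains 0.2 µM artemisinin units, that comes to about 100-fold per unit. These are ratios of nominal EC50s in a 72-hour cell assay, and the gain far exceeds what simply doubling the units would give.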